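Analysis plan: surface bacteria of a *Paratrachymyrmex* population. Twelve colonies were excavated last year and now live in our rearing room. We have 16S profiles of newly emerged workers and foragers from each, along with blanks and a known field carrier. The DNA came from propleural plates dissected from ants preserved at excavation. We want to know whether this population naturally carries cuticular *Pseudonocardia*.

Detections are usually read as natural carriage, which can fail when ants have acquired bacteria in captivity or when whole-body extracts include similar gut strains. Here the workers were preserved at excavation and only their plates were extracted, so neither problem arises. The colonies' later housing cannot affect these samples.

We will therefore score the profiles directly, judging weak signals against the blanks and known carrier without requiring dominance. If colonies are consistently positive, we will report natural cuticular *Pseudonocardia* in this population.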